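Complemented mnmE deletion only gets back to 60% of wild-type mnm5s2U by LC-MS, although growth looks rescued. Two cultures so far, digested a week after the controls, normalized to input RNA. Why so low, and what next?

My first suspicion is the comparison itself. With two cultures, separate digestion days and normalization to input RNA, you cannot yet distinguish 60% from full rescue. I would consider these causes, in order:

- The batches or inputs differ. Digestion efficiency and MS response drift from week to week, while rRNA contamination or residual nucleotides inflate the apparent tRNA input. Normalize to the canonical nucleosides and to an unrelated tRNA modification, such as t6A or m7G.
- Complementation really is partial. Growth can recover well before modification does, so the two results are compatible. Weak expression or plasmid loss would explain it, as could an interfering tag. Plate with and without antibiotic to check retention, sequence the construct and try a range of induction.
- Another step is limiting. The deletion may be polar on mnmG where the genes are adjacent, as in Bacillus subtilis, in which case you should supply both. Differences in medium or growth phase can also shift the downstream intermediates.

The quickest check is to renormalize your existing data. If unrelated modifications are also near 60%, the problem is almost certainly technical. Look at s2U too, if you acquired it, because it accumulates when MnmE activity is lacking. Raised s2U supports incomplete rescue, whereas raised cmnm5s2U or nm5s2U points to the downstream steps, handled by MnmC in E. coli.

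Next, grow four independent cultures each of wild type with empty vector, deletion with empty vector and the complemented strain. Use the same medium, antibiotic and inducer, and harvest at the same OD600, around 0.5. Digest equal amounts of tRNA, say 2 µg, with one master mix, and inject in random order in a single run. Include leftover RNA from the original samples, which will show directly whether the week mattered.

If the gap persists across expression levels, put untagged mnmE back in single copy under its native promoter. Should that also fail, sequence the strain for a secondary mutation.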